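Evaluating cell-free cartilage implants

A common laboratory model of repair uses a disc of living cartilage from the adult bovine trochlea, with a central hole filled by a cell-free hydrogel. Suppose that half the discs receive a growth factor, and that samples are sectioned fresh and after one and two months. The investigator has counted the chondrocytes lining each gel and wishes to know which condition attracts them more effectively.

Counts need to be read beside the condition of the source tissue. Cultured cartilage can lose its surface and apparently liberate cells, so protecting it may reduce colonization. In each counted section, grade the entire articular surface blind, from 0 (smooth) to 3 (wholly lost), with fresh discs as the reference. Plot each disc's count against its grade, and compare treatments at each time, both overall and where grades overlap. Extra cells favor recruitment chiefly when erosion is no worse. This comparison is unvalidated and published findings vary, so test the relationship in several animals of your own.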